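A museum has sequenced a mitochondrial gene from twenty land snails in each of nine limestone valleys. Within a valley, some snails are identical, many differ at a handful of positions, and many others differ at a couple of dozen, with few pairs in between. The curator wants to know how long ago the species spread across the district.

The gap between similar and dissimilar pairs matters. Lineages separated for t generations accumulate about 2μLt differences, given length L and per-site, per-generation rate μ. An expansion concentrates common ancestors around one time, producing one nonzero mismatch peak, so two expansions can leave two. Chance determines which dominates each valley. The single spatial expansion model allows only one, so its age parameter τ tends to follow the dominant peak, often without rejection. Valleys sharing one history can therefore receive very different dates. Before interpreting τ, compare per-valley and pooled distributions with simulations of one and two expansions, remembering that secondary contact can look similar.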